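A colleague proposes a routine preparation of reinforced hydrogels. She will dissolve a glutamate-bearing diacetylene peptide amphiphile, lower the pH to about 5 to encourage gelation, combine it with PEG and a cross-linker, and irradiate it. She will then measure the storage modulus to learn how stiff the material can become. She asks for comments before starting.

The acid step could defeat her purpose. At least one such amphiphile polymerizes better under UV at pH 7 than at 5 or 9, and curing its PEG composites at pH 5 sacrifices about half their stiffness. Seeing a gel form would not reveal that loss.

For a different sequence or added salt, she should compare visible absorbance gains under identical UV across those pH values, including a salted pH 7 sample. She should begin with every solution at pH 7 and choose the final recipe by its modulus before and after irradiation in her own matrix.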